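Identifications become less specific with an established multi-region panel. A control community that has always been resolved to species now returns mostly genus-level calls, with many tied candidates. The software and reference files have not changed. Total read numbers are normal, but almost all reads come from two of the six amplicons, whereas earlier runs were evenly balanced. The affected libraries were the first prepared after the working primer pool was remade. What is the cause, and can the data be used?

The remade primer pool is almost certainly at fault. With only two regions well covered, species distinguished by the other four now tie. The possibilities, likeliest first, are these:

1. Primers were omitted or added at the wrong concentration. One missing partner is enough to lose an amplicon. Check the worksheet against the validated recipe, which may deliberately use unequal amounts, and remake the pool.

2. A wrong or degraded stock was used. Check labels, lots and resuspension volumes, and replace suspect tubes.

3. The diluent changed. Extra EDTA from standard TE can suppress weaker pairs, so return to the original diluent.

Run the control with the suspect pool, a fresh pool and any remaining old pool, and test the four weak pairs individually from stock. Pairs that work alone and in the fresh pool indicate a pooling error, while failure alone implicates the stock. If the old pool also fails, check the master mix and cycler.

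The data remain usable at genus level, provided the control shows its expected genera. For comparisons, reanalyse earlier runs using the same two regions and treat abundances cautiously. Species calls require new libraries from the stored DNA, as deeper sequencing is unlikely to restore the missing regions. Validate future pools on the control, set a minimum read count per amplicon, and freeze single-use aliquots.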